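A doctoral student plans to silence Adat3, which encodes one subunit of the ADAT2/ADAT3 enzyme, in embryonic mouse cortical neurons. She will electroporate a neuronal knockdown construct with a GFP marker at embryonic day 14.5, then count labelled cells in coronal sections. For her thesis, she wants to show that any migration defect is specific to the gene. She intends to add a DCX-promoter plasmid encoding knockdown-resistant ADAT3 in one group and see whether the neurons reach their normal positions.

**Question 1. What will her planned groups show, and how could they mislead her?**

The knockdown leaves about a fifth fewer neurons in the upper cortical plate, and resistant ADAT3 alone does not correct this. She could easily blame an off-target effect. Yet the defect is on-target and comes from lost catalytic activity of the complex. Supplying active ADAT2 together with ADAT3 restores positioning, even though ADAT2 was never targeted.

**Question 2. How should she build the experiment?**

Her most important change is to add a group receiving both subunits under neuronal promoters. Alongside a non-targeting control, she should combine the knockdown with empty vector, ADAT3 alone, ADAT2 alone or the pair. She also needs ADAT2 and the pair without knockdown to reveal overexpression effects.

She should titrate ADAT3 with ADAT2 present. A DCX-promoter plasmid at 0.75 µg/µl is a sensible starting point, since 0.5 µg/µl gives only partial rescue. Four days after electroporation, she should score the fraction of GFP-positive neurons in the upper cortical plate for each embryo. Waiting until after birth risks missing a delay that has resolved.

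**Question 3. How should she act on the results?**

ADAT3 alone probably fails for lack of enough available ADAT2. To look into this, she can blot both subunits in total and soluble fractions from sorted cells. If total ADAT2 drops after knockdown, she should pursue partner loss. If ADAT3 shifts out of the soluble fraction when expressed alone, she should pursue aggregation. If neither appears, she should leave the explanation out of her conclusions.

Her verdict on specificity rests on the cell counts. If the pair fails, she should check dose and expression, then try an independent knockdown. If it restores positioning and the overexpression controls look normal, she should report the defect as on-target.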